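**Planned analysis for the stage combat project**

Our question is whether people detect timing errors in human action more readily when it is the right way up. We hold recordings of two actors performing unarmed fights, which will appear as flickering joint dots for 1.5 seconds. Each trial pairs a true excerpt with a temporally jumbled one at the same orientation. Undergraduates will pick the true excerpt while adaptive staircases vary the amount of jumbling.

Jumbling must break the timing inside limbs. Displacing complete limbs seems more configural, but they probably still look human, leaving little inversion cost.

We will therefore display three limbs per actor and sample three shifts within ±kS/2, where S is excerpt length and k is staircase level. Each limb's three joints will receive those same shifts in newly randomized order.

We predict that inversion will roughly double each observer's 75 percent threshold, while barely affecting a control with one shift per limb. Support for this contrast is thin, so the control will check it.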